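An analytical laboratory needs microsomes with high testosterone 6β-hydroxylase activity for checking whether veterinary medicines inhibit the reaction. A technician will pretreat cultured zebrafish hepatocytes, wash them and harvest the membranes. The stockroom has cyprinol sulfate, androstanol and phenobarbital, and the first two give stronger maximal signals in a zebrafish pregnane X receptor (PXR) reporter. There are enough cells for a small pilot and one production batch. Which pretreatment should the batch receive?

Most people would reach first for the compound with the brightest reporter signal.

Question 1. Why might that yield disappointing microsomes?

Answer. The reporter indicates approximately how much compound is needed, but it does not reliably predict how much enzyme activity hepatocytes will develop. Expect little gain from cyprinol sulfate, and only about half as much activity after androstanol as after a full dose of phenobarbital. Phenobarbital works even though fish have no constitutive androstane receptor, its familiar mediator in mammals. One untested possibility is that liver cells dispose of the steroid and bile salt during treatment.

Question 2. How should the pilot select the pretreatment?

Answer. Keep all three candidates and spread doses around their reporter midpoints. That means tens of micromolar for androstanol and a series reaching about 3 mM for phenobarbital, which shows little effect at 100 μM. Treat for 48 hours alongside solvent controls, and reject doses that harm viability. Measure the 6β product per minute per milligram of protein, excluding the unresponsive 15α, 16α and 16β products. Fit y = basal + (top − basal) × C^h/(EC50^h + C^h), where C is dose, EC50 the half-maximal dose and h the slope. Choose the compound with the greatest top, probably phenobarbital, and use its curve to set a tolerated dose near the plateau.

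Question 3. What should be checked before committing the batch?

Answer. Refresh the weak inducers partway through treatment in spare wells, since recovery would suggest depletion. Measure ethoxyresorufin O-deethylase too. An unchanged value, with induction at PXR-activating doses, fits PXR, whereas both activities rising together at much lower doses suggests the aryl hydrocarbon receptor. Neither pattern is proof. Also assay flurbiprofen 4-hydroxylation, because another substrate can change the ranking. Finally, verify activity in pilot microsomes. These expectations come from scant evidence in zebrafish cells and should not be assumed for other species.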